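Fluorescent dextran is used to measure how fast fly cells drink. Because they also spit it out within minutes, a drug that slows both processes can appear inactive after long labelling. A one-minute pulse exposes the defect.

Uridine import is measured by extracting cells for mass spectrometry. Blocking additional transporters can unexpectedly raise the control reading, perhaps by shutting uridine in. Neither stockpile reveals inflow unless outflow is understood.

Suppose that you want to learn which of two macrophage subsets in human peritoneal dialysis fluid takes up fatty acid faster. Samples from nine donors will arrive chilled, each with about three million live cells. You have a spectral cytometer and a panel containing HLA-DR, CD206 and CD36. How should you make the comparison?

Using CD36 brightness would again substitute a stock for a flow.

| Role | Earlier cases | Macrophages |
|---|---|---|
| Stock | Dextran or uridine | Surface CD36 |
| Inflow | Uptake | Delivery to the membrane |
| Outflow | Release | Internalization |

A subset that keeps more receptor inside could be underrated. Unlike dextran, however, CD36 isn't the cargo, so briefer staining won't help.

In naive mice, small peritoneal MHCII+CD206+ cells stain lower than large residents but take up more BODIPY C16. MHCII-high cells add surface CD36 within 20 minutes at 37 °C, so trafficking is a candidate cause. CPT1A, mitochondrial potential and Cd36/Pparg transcripts rank them correctly.

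A human reversal is only a possibility, so measure the cargo. Incubate one million cells in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16 for 20 minutes at 37 °C. Wash twice cold, stain, and compare subsets within each donor.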